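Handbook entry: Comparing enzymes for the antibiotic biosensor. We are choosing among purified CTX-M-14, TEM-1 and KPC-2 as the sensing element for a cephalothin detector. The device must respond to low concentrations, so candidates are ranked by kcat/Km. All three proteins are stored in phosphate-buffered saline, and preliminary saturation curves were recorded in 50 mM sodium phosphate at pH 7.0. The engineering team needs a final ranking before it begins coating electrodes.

The preliminary ranking may reflect the buffer. Phosphate competes with substrate on KPC-2 (Ki about 7 mM), acts more weakly on CTX-M-14 (about 40 mM) and hardly affects TEM-1. At 50 mM, the factor 1 + [phosphate]/Ki predicts efficiency losses of roughly eightfold for KPC-2 and twofold for CTX-M-14, even with excellent fits.

1. Prepare a dilute starting buffer. Dissolve 1.19 g HEPES free acid, 4.38 g NaCl and 50 mg BSA, adjust to pH 7.0 with NaOH at assay temperature, and make up to 500 mL. This gives 10 mM HEPES and 150 mM NaCl, removing the main source of bias.
2. Dilute or exchange the enzyme stocks until assay phosphate is below 0.5 mM. This limits predicted bias to under 10%.
3. Make separate phosphate and HEPES series at 10, 25, 50 and 100 mM, all at pH 7.0. HEPES needs testing too, since it inhibits CTX-M-14 with a Ki near 60 mM.
4. Calculate I = ½Σcz² from each ion's concentration and charge, including counterions. Add NaCl to bring every solution to the same value, such as 0.25 M, because salt changes rates independently.
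5. Record replicate saturation curves for every enzyme in every solution. Sensitivity cannot be inferred from a related enzyme or from polarity at position 237.
6. Fit each enzyme's buffer series globally to v = Vmax[S]/(Km(1 + [B]/Ki) + [S]), where [B] is buffer concentration. Compare this with mixed inhibition by an extra-sum-of-squares F-test to see whether competition alone suffices.
7. Examine the separate fits as well. An increasing Km with stable kcat supports competition.
8. Rank the enzymes at a buffer concentration well below every Ki, and state the buffer and salt used. If the finished sensor must operate in phosphate, also measure under those conditions and report the results as apparent constants.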